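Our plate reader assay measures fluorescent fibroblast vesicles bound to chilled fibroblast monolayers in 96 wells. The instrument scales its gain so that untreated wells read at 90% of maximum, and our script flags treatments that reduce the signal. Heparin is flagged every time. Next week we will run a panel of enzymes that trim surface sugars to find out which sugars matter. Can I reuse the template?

A quick run could wrongly report that heparan sulfate is irrelevant. It can hinder attachment despite inhibition by heparin, and clearing it from cells or vesicles may boost binding 2- to 2.5-fold. Your reader would saturate, and your script would ignore the increase.

Calibrate on heparinase-treated pilot wells, put untreated wells below a fifth of the linear maximum, and verify linearity with a dilution series. Flag treated/mock changes in both directions. This effect is not consistent across laboratories, so confirm digestion and see which way your own wells move.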